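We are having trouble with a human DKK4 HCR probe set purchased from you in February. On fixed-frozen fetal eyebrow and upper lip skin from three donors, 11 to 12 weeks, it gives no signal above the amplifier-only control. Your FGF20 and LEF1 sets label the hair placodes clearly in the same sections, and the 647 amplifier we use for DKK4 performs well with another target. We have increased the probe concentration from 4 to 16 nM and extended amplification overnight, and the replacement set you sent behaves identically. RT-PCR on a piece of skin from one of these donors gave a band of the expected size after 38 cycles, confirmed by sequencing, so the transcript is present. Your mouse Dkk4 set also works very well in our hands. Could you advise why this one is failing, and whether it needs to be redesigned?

The probes are probably fine, so we would not redesign yet. Although DKK4 is a strong placode marker in mouse, it is essentially undetectable in situ in uncultured human fetal skin, even where placodes express other WNT targets such as FGF20 and LEF1. Your controls show that the tissue, protocol and amplifier work, and the replacement makes a faulty batch unlikely.

A band at 38 cycles can come from a handful of transcripts, or from genomic DNA if the primers do not span an intron. Sequencing confirms its identity, but not its abundance or location. To gauge abundance, use intron-spanning RT-qPCR alongside FGF20 and LEF1, with a no-RT control, and check placode cells in public human fetal skin single-cell data.

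The decisive test is to induce DKK4 through WNT signalling. Culture fresh skin on filters for about 20 hours at 37°C in DMEM with 5% FBS, 250 ng/mL WNT3A and 500 ng/mL RSPO2, confirming induction by qPCR. With the existing set at 4 nM, expect clear signal in stimulated explants, weak signal in vehicle controls and none in uncultured skin. CHIR99021 is an alternative stimulus. Without fresh tissue, use cells transfected with human DKK4, alongside untransfected cells. Make sure the construct covers the probed region, including any UTR.

If that control stays blank despite high expression, a redesign is warranted, since a replacement of the same design would share any flaw. If it stains, report DKK4 as below detection in your skin, which does not exclude trace or transient expression. RNAscope is likely to be blank too, so continue with FGF20 and LEF1 if you simply need placode markers.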